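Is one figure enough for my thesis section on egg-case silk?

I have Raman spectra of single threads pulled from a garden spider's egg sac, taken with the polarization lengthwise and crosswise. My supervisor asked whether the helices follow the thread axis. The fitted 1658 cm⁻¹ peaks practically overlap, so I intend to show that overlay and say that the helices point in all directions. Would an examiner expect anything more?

Reading orientation from amide I is customary, but aligned α- and 3₁-helices have opposing anisotropies there, and together they can produce exactly your overlay. Show the helical peaks at 1266, 1241 and 1416 cm⁻¹ as well. For each, divide the lengthwise height minus the crosswise height by their sum, and add error bars from repeat measurements. Your sentence is defensible only if these values are all close to zero with narrow errors. If 1266 and 1416 are distinctly nonzero, your helices are oriented and probably mixed. Never argue from 1241 by itself, because it includes β-sheet scattering.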